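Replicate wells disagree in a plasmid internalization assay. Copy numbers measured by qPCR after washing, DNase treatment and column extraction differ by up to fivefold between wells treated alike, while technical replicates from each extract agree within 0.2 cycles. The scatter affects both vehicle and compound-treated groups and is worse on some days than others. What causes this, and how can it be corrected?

The likeliest cause is variable carryover of extracellular plasmid. Cells internalize only a small fraction of the input, so a little DNA surviving on the plastic or cell surface can dominate the result. Your tight technical replicates place the problem before the qPCR.

Wash three times, including a wash with heparin at about 0.1 mg/mL, then trypsinize and move the cells to fresh tubes, leaving plastic-bound DNA behind. Rinse away heparin and EDTA, and digest in suspension with around 100 U/mL DNase I for 15 to 30 minutes at 37°C in isotonic buffer containing magnesium and calcium. Stop with EDTA and wash before lysis. If you use a transfection reagent, prepare one master mix with a fixed complexing time, since aggregates distribute unevenly and resist DNase.

The next candidate is uneven recovery, through either cell loss or variable column yield. Normalize to a single-copy genomic gene, and add a fixed amount of unrelated plasmid to the lysis buffer. Use a total DNA kit and stay within its capacity. Real differences in uptake are less likely, but mix the cells often while seeding, avoid edge wells and keep confluence consistent between days.

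The quickest check is to run the genomic reference on your existing extracts. If normalization removes the scatter, cell number or recovery was responsible. Otherwise, compare the old and revised procedures on six wells each, alongside cell-free wells given plasmid and cells given plasmid on ice just before washing. High or erratic signal in those controls points to carryover, while a variable spike-in points to extraction. Process small batches with treatments interleaved, because drifting digestion times could explain the bad days.

Aim for background below a tenth of the vehicle signal and replicates within about 1.5-fold. If the columns remain erratic, switch to direct proteinase K lysis, followed by heat inactivation and dilution. If background persists, use labeled plasmid and confocal imaging to separate internal from surface signal.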